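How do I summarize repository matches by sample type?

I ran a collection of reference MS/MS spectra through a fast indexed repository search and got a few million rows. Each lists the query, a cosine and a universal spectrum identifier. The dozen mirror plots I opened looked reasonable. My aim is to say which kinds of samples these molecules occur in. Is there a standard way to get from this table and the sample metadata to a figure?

Those rows come from comparing simplified spectra held in an index. Simplification helps make the search fast, but it probably also hides peaks that would argue against a match. Each row is therefore only a candidate. If your references are dominated by a few shared fragments, counting rows could inflate the total as much as tenfold or so. The loss depends on the library, and a dozen mirror plots cannot clean up millions of rows.

1. Download the original spectrum behind every row through a spectrum resolver, or read it by scan number from local files. Leave unretrievable rows out of the counts.

2. Score each pair again on unfiltered peak lists. This is the step that matters most. Match peaks one-to-one, within about 0.02 Da for high-resolution data, and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) from consistently scaled intensities. The top sums matched peaks and the bottom covers all peaks, so unexplained signal lowers the score.

3. Start by requiring a new cosine above 0.7 and three or more matched ions. Tune these limits using borderline mirror plots. Review sparse spectra, such as many sodium adducts, manually.

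4. Tabulate the surviving fraction per query. Uneven losses rule out a blanket correction.

5. Search your references against established libraries at the same cutoffs, skipping putative entries. Sort matches into same compound, equivalent ion, isomer or different structure. Report the share of retained hits whose query matches either of the last two. This is a minimum for ambiguity, and is not a false discovery rate.

6. Merge the metadata last. Say whether you count spectra or samples, plot both the original and rescored results, and look for instrument effects.

You can skip rescoring if your tool already scores raw spectra, which recomputing a random subset will reveal. Real compounds with noisy spectra may be rejected, and survivors stay putative until confirmed with standards.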